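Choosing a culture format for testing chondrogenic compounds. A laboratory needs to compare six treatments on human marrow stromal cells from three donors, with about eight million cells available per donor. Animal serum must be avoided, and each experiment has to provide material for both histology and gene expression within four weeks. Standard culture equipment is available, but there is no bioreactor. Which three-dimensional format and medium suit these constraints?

I would use scaffold-free pellets in 96-well plates with a defined, serum-free chondrogenic medium. They need few cells, suit both readouts and differentiate well within 21 days, leaving a week for processing.

1. Make the medium from high-glucose DMEM with 1% ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline, 1 mM pyruvate and antibiotics. Add 10 ng/mL TGF-β3 fresh for full induction. ITS+ contains bovine albumin, so if all animal products are excluded, use recombinant ITS with 1.25 mg/mL human albumin and about 5 µg/mL linoleic acid.

2. Run eight groups per donor: the six treatments, a vehicle control and a TGF-β3 positive control. Omit TGF-β3 from the treatment and vehicle groups to test for induction, or give them about 1 ng/mL to test for enhancement, since a full dose can mask a modest benefit.

3. Make four pellets of 200,000 cells per group, using 6.4 million cells per donor. Allocate one to histology and three to RNA, and use the remaining cells for day 0 RNA and spare pellets.

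4. Seed in 200 µL in sterile polypropylene V-bottom plates and spin at 500 g for five minutes. Leave for 48 hours, then feed three times weekly. Fill the outer wells with PBS to limit evaporation.

5. Harvest at day 21. Stain sections with safranin O and for collagen II, and measure SOX9, ACAN, COL2A1, COL1A1 and COL10A1. Compare treatments within each donor, treating donors as your three biological replicates.

RNA extraction is the usual weak point, so practise on spare pellets, pulverising them frozen and pooling within a group if necessary. A little eosin makes the histology pellets much easier to find in wax.

Transwell discs give more uniform matrix, but at about 500,000 cells each they leave little room for replication. Alginate or agarose is better only if the compounds are ultimately intended for use in a hydrogel.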